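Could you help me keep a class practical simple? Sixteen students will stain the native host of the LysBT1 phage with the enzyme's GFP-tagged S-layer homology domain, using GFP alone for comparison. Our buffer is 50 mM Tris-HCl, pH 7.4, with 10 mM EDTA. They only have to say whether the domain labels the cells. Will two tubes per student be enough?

Yes, two will do, because you are using the native host, which this domain labels both in EDTA and without it. You would need extra, EDTA-free tubes if the class were searching for new binders. Some bacteria, including Geobacillus stearothermophilus and E. coli BL21(DE3), label when untreated but would look negative in your buffer.

Have each student incubate washed, exponential-phase cells with 0.16 µM probe or GFP for an hour at 37°C, wash twice, and compare images at the same exposure. Keep your buffer and run the practical as planned.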